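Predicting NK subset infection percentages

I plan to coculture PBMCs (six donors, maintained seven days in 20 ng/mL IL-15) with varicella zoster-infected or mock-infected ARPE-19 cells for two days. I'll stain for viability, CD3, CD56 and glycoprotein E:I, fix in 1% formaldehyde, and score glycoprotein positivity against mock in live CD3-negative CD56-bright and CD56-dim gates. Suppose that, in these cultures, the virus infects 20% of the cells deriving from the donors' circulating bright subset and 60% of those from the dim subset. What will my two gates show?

The obvious prediction is 20% glycoprotein-positive cells in the CD56-bright gate and 60% in the CD56-dim gate. That requires cells to keep their original CD56 level until you stain them.

Could the virus shift CD56 and move cells between gates? It might, but the larger problem arises before infection. Seven days in 20 ng/mL IL-15 strongly upregulates CD56 on dim NK cells, pushing many into the bright range. Dim cells make up roughly 90% of circulating NK cells, so even allowing for faster proliferation of the original bright cells, they can supply much of your final bright gate. The mock culture sets your glycoprotein threshold, but it has had the same IL-15 exposure and cannot recover the cells' origins.

For illustration, if half to three quarters of the bright gate were derived from dim cells, it would read 40–50% positive. The remaining dim gate would read around 60% if those cells were representative of their subset, but it may be sparse and poorly separated.

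Your gates will therefore not reproduce the 20% and 60% split. Expect the bright gate to read well above 20%, shrinking or even obscuring the true threefold difference. To compare the circulating subsets, sort them from fresh PBMCs before adding IL-15, then either culture them separately or label them with distinct tracking dyes and return them to the mixture. CD16 is not a dependable substitute, because activation causes it to be shed.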